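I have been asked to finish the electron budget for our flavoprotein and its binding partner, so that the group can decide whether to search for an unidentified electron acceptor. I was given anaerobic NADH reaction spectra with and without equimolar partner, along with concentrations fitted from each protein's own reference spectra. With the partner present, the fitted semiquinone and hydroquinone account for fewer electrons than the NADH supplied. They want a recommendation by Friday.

My budget needs one electron per semiquinone, so any undercount will look like another acceptor. Binding could weaken the radical's absorbance while increasing its amount, and these fits would miss that.

I will make semiquinone with dithionite, add partner without extra reductant, and compare against the summed individual spectra, correcting for dilution. Electron paramagnetic resonance (EPR) will show whether any drop reflects radical loss. Then I will count radicals in matched frozen endpoints with and without partner, using double integrals and spin standards at identical, nonsaturating settings. I will recommend searching only if the deficit survives those counts.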